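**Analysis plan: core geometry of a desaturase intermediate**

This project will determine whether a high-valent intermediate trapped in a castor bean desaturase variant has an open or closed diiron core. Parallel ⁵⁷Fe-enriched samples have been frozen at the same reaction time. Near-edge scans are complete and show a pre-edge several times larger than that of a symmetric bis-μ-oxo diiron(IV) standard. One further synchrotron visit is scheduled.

Calling the core open now would credit a terminal oxo with intensity that unequal bridges can also supply. Limited computational evidence puts that effect near fourfold, so we will model symmetric closed, asymmetric closed, and open cores in this protein.

Because their areas may overlap, the decision will rest on EXAFS and Mössbauer data. Similar irons separated by at least about 3.2 Å will support an open core. Dissimilar irons near 2.8–3.0 Å will support an asymmetric closed one. Unless one model satisfies both measurements, we will report the topology as unresolved.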